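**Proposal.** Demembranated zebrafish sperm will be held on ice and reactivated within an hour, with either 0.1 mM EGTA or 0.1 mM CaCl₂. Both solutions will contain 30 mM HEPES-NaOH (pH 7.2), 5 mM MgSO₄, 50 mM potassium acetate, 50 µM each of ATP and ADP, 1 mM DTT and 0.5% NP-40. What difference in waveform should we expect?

**Review.** Most readers will worry that stripped sperm deteriorate, but an hour on ice is within their working life.

I paused longer over the use of one recipe for two treatments, which can handicap whichever it suits less. A wall-digesting enzyme, for instance, can seem nearly inert on leaves at a pH that suits its rivals. For that to happen, the recipe must lie outside one treatment's comfortable range. In zebrafish, 150–200 µM ATP can leave calcium samples motionless while some controls still beat. Your solutions, however, contain 50 µM ATP with ADP, which supports beating under both treatments in this very buffer.

Proceed as written. Expect nearly symmetrical waves in EGTA, and slower, more asymmetric ones in calcium.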